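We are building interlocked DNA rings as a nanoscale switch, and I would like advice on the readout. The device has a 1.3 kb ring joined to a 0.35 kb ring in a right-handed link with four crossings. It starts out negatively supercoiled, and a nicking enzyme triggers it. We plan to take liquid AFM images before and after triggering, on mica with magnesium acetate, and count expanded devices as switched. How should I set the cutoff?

Establish which way the shape changes before choosing a cutoff, since triggering may make this device bunch up.

Right-handed linking favors a positive loop in the larger ring, with the smaller ring wrapped around it. Negative supercoiling holds that loop back, and nicking lets it form. You might expect the starting device to be compact anyway, but adsorption with Mg²⁺ removes most of a small ring's plectonemic crossings. It can look expanded while still underwound.

First, deposit supercoiled and nicked single circles in your acetate buffer and count their self-crossings. If the supercoiled circles retain few, take increased clustering as your provisional signal.

Next, image untriggered and fully triggered devices whose states you have verified by electrophoresis. Use crossing regions and their outgoing branches to sort all devices, including untraceable ones, into clustered, bow-tie, taut, open or unclassified groups. Calibrate on those population fractions, because one molecule's outline cannot establish its state.

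Support for this reversal is limited to one similar architecture. Repeat the calibration whenever you change handedness, ring size or surface treatment.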